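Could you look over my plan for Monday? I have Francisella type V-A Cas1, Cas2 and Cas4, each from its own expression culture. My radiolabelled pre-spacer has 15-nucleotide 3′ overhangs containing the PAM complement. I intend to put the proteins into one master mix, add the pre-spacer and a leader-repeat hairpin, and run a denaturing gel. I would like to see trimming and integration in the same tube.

Keep Cas1 out until Cas4 has worked. Although Cas1 activates Cas4 in some type I systems, here it can shut the nuclease off, so expect no integration from your master mix.

Incubate 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C, in buffer containing magnesium and DTT. Titrate first, because Cas4 can destroy the DNA. Then add 1 µM Cas1, 5–10 µM Cas2 and the hairpin for 30 minutes at 30 °C. The evidence is qualitative, so run your original mix alongside.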